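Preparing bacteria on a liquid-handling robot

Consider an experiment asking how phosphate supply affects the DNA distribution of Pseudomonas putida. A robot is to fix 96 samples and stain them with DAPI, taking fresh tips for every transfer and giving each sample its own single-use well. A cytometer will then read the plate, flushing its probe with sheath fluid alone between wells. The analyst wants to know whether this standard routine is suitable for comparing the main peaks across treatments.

Automated staining needs particular care when successive samples are prepared in one chamber that is washed with cleaner. In the OC-300 sampler, for example, FlowClean at 10% or full strength slightly shifts the DAPI fingerprint of live Kocuria rhizophila even after rinsing twice, so it is used at 1%.

Here, every preparation surface is used once, and only sheath fluid passes through the probe between wells. There is no chamber to wash and no cleaner to dilute. The analyst should keep the usual blanks and bead controls and run the standard routine.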